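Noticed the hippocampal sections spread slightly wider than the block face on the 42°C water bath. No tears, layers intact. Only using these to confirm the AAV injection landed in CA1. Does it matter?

No, that's fine for confirming the injection site. Paraffin sections compress during cutting and relax on the bath, and 42°C is a normal temperature. Slight extra spreading won't change where the label sits relative to the hippocampal layers, so carry on with these.

Judge placement against the CA1 pyramidal layer and neighbouring landmarks, and look at a few sections on either side of the needle track to see how far expression extends. If later ribbons start to pull apart, pick them up sooner or drop the bath to about 40°C.

If you're relying on a fluorescent reporter, plan on staining it with an antibody, such as anti-GFP, because paraffin processing usually quenches most of its native fluorescence.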